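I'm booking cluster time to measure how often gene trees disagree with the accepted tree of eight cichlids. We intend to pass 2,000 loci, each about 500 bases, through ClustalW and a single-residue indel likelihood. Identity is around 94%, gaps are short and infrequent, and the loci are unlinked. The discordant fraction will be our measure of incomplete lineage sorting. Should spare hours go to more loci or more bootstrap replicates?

Both would refine a number from a chain in which the second program accepts the first one's reconstruction without question. Errors made consistently at such a handover don't average away with repetition.

ClustalW tends to collapse separate columns together. Your likelihood must then account for unrelated bases as descendants of one residue, and its false explanations sometimes change the topology. Wrong gene trees generally add discordance, which you would credit to lineage sorting. More loci would tighten the interval around an inflated value.

Even at 94% identity, those alignment errors can cost the indel model all its topological advantage and put it a few percent behind gaps as missing. It can still do better on a score incorporating branch lengths, but you are counting topologies. Budget the production run with gaps as missing.

Then spend the spare hours measuring tree error, which either method will have. Simulate matching loci on known trees, remove the gaps, and realign with your ClustalW settings, checking that the realigned identity and gap content resemble yours. Run both methods on both versions. Use the realigned results to confirm your choice and to estimate how much discordance the pipeline produces without any lineage sorting.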